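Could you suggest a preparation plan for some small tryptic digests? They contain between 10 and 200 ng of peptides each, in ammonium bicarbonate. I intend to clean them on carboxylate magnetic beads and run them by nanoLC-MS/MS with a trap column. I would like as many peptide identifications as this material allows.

Nanogram digests lose peptides during bead clean-up, probably by adsorption, and a suitable carrier can more than repay that loss. Make a 2% aqueous polyethylene glycol (PEG) stock from equal parts PEG 200, 400, 600, 3000, 4000 and 8000. Add 0.75 µL to 14.25 µL of digest before the beads, giving 0.1%. Avoid substituting SDS: although 5% is manageable at 250 ng, 1% costs roughly three quarters of identifications at 10 ng. Evidence is limited, so compare 0, 0.01 and 0.1% PEG with unprocessed digest in triplicate, and keep the lowest fully effective dose.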